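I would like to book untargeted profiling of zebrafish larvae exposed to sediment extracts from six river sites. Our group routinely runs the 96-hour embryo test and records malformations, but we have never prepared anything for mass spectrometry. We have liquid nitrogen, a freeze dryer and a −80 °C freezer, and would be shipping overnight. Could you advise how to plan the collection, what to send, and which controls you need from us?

Please plan on 8 to 12 tubes per site, each holding one scored larva, snap frozen and shipped on dry ice. You won't need the freeze dryer. On a sensitive instrument, one 96-hour larva can give as many usable features as a pool, without blending malformed and normal fish. This varies between labs, so first send three control tubes each of one, two and ten larvae as a pilot. If singles lose coverage or metabolites you need, use six pools per site.

- Expose about 16 embryos per site in individual wells. Use the same sediment-equivalent concentration for all sites, at or below the most toxic site's malformation EC10, so profiles aren't dominated by dying tissue. Keep solvent equal, ideally 0.01% DMSO and at most 0.1%, and spread clutches across groups.
- Collect live, hatched larvae at 96 hours, both normal and malformed, in randomized order within two hours. Rinse three times quickly in clean water, transfer to 2 mL polypropylene tubes suitable for liquid nitrogen, remove the liquid and freeze immediately. Store at −80 °C.
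- For controls, include 12 tubes each of solvent controls and larvae exposed to a procedural extraction blank, from the same clutches, plus a clean reference site if available. Add one pool of about 80 spare solvent controls for instrument quality control.
- Also send three tubes handled identically without larvae, 1 mL of each exposure medium, and about 50 µL of each extract, bagged separately. These help distinguish contaminants from metabolites.
- Ship on Monday or Tuesday with 5 to 10 kg of dry ice, and email a sheet listing tube, site, clutch, larval count, freezing time and each larva's malformations.

Practice on spare larvae first, aiming for under two minutes per tube, and avoid detergent-washed containers and Parafilm, which contaminate spectra.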